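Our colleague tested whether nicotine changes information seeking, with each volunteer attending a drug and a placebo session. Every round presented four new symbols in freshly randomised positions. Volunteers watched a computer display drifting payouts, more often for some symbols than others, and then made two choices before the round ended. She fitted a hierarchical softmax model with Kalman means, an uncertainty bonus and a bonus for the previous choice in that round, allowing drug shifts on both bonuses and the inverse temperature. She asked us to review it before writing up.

The thing to check in such a model is whether older choices could influence the current one. When people choose among the same options for many trials, they tend to repeat choices from several trials back. Those options also have low uncertainty, so repetition missed by a previous-choice bonus looks like uncertainty avoidance. A drug that weakens the habit can then conceal a fall in exploration. That situation calls for a decaying trace of all past choices, with drug shifts on its weight and update rate.

Here, however, each set of symbols lasts for only two choices. At the first, none has ever been chosen. At the second, the previous choice is the entire history. A trace starting at zero would equal its update rate for that symbol and zero for the rest, which is just her existing bonus rescaled. The rate and weight could not even be estimated separately.

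Her model is appropriate. She should complete the ordinary convergence and parameter recovery checks, then report the group drug shift in the uncertainty weight with its interval.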